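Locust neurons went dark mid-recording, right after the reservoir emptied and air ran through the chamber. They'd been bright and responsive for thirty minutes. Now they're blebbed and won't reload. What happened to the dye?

The dye almost certainly leaked out because the air damaged the cells. A passing air-liquid interface can tear membranes, and even brief drying adds to the injury. That also explains the blebs and failed reloading, since AM dyes need active esterases and an intact membrane to stay trapped. Those neurons are very unlikely to recover, so start a fresh preparation. Thirty good minutes suggests your loading protocol is fine.

For the next run:

1. Re-prime the whole line and flush out trapped air before connecting the chamber, including any valves and side branches.

2. Fill the reservoir with at least 50% more saline than you need. At 2 mL per minute, allow 180 mL for an hour, and set a timer for topping up.

3. Fit a bubble trap just before the chamber. With gravity feed, looping the tubing below chamber level helps keep it primed if the reservoir empties.

4. Set the suction outlet high enough that the cells stay submerged when inflow stops.

5. Let refrigerated saline reach working temperature beforehand, because it releases bubbles as it warms.

The recording up to the interruption should still be usable. Cut it just before the flow faltered or the bath level dropped, which often shows as a focus shift, and exclude any final calcium surge as injury.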